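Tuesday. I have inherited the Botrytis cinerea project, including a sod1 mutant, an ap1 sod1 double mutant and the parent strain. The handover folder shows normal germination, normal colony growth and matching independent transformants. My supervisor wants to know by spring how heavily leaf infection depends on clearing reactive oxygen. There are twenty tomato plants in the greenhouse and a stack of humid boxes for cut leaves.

My default would be cut tomato leaves, but even the double mutant could look almost healthy there, and I would underestimate the dependence. I'll sow bean, Nicotiana benthamiana and Arabidopsis, then infect their attached leaves alongside tomato, all strains together. I'll fit strain × host with both main effects, accounting for plant and run, and split results by host if warranted. The host ranking is tentative, so a pilot comes first. Finally, I'll see whether burst-impaired Arabidopsis helps the mutants proportionally more than the parent, as it should if plant oxidants restrain them.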